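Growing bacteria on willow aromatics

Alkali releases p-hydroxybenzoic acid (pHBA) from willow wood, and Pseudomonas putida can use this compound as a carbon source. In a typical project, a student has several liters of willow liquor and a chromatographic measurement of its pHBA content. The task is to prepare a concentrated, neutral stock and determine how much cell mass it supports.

Judge the stock by its moles of neutralizing cation per mole of pHBA. Pure pHBA needs one. An oil obtained by extraction at pH 2 can need about four, apparently because other acids accompany it, and inhibition can then outweigh the extra food. Instead, extract with ethyl acetate near pH 5.5, back-extract repeatedly into plain water, concentrate, and record the ammonium hydroxide needed for neutralization. Repurify or dilute if the ratio greatly exceeds one. Evidence is limited and comes from poplar, so check recovery from willow and establish this organism's tolerance with an ammonium series.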